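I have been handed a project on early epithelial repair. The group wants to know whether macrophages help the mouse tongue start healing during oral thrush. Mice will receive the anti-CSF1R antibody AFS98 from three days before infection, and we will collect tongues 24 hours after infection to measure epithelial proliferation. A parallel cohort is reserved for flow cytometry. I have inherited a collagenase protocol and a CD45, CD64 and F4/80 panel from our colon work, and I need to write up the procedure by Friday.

Flow counts come from whichever cells survive treatment, escape the tissue during digestion and land in my gates. Survival is my biggest concern. In the acutely infected tongue, four days of blockade largely removes Langerin⁺ dendritic cells (DCs), while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers. I could end up blaming poor repair on the absence of cells that are still there.

The colon panel would not warn me, because tongue Langerin⁺ cells are CD64-high despite expressing the DC factor Zbtb46. Their disappearance would look like macrophage loss. Here is what I need instead.

1. I will inject 2 mg intraperitoneally on day −3, then 0.5 mg on days −1 and 0. Infected isotype-treated mice will be my reference, since infection itself lowers Langerin⁺ counts and raises Langerin⁻ counts. Uninfected mice with and without antibody will show the effect on residents.
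2. To free intraepithelial cells, I will trim off muscle, mince, and digest for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I. I will strain and stain, skipping any density gradient.
3. I will split live CD45⁺CD11c⁺MHCII⁺ cells four ways by Langerin and CD11b. The CD11b-low Langerin⁻ subset gets no lineage name, since it is F4/80-high yet Batf3-dependent.
4. I will mark monocytes with Ly6C and CCR2. Like neutrophils, they still arrive, and they could hide resident losses in the CD11b-high Langerin⁻ gate.
5. I will obtain absolute numbers with counting beads, take Langerin⁺ loss as my sign of successful dosing, and confirm it in stained epithelial sheets.

Evidence for this pattern is thin. It covers one schedule and time point, allows for partial losses, and says nothing about macrophages outside that gate, so my own counts matter. Before we order mice, I must tell the group that this design is unlikely to test repair without macrophages.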